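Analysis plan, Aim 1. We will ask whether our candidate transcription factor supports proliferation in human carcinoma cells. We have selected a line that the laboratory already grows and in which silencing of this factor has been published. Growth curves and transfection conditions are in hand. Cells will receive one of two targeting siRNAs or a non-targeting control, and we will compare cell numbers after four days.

A true knockdown phenotype arises from removing existing message, and a published line may contain almost none. We will therefore first collect untreated controls from several unrelated RNA-seq studies of this line. We will calculate parts per million as 1,000,000 × target value / protein-coding total, checking that the modestly expressed gene TBP is well detected. If the target is consistently below about one part per million, we will choose an expressing line instead. Transfection will begin only after raw qPCR Ct values and a validated antibody show clear expression in our stock.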